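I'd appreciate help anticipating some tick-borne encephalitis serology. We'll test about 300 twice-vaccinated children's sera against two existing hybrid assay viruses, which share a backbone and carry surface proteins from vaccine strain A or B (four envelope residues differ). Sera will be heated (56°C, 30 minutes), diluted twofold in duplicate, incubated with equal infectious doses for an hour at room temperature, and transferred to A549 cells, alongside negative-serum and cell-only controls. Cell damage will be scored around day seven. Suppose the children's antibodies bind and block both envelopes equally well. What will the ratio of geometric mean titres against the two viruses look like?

Your endpoint is the serum dilution that stops enough of the inoculum to protect the monolayer. With equal infectious doses and equally effective antibodies, each child's serum should reach that point at about the same dilution against both viruses.

The first thing I'd consider is whether the four envelope differences alter spread or cell damage in A549 cells. A slower virus could look better neutralised if breakthrough infections had not become visible by scoring. However, the backbone is shared, and seven days allows several rounds of replication, so the lag would have to be substantial to shift endpoints consistently. Nothing here suggests that, and incomplete damage in the negative-serum wells would flag a large lag.

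Equal infectious doses can also contain different amounts of noninfectious particles, which could absorb antibody. At the small inocula usual for these assays, antibody is generally in excess over antigen, so this would take a gross difference between stocks. Ordinary error in the delivered dose could cause a small offset that would not average out across children, but a back-titration will show whether it matters.

I would expect a ratio of geometric mean titres close to 1. Individual sera will often differ by one twofold step in either direction, but across 300 pairs that scatter should leave only roughly 5 to 10% uncertainty in the ratio. A small departure could reflect the virus doses, while a consistent twofold advantage for either strain would not be expected under your assumption.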